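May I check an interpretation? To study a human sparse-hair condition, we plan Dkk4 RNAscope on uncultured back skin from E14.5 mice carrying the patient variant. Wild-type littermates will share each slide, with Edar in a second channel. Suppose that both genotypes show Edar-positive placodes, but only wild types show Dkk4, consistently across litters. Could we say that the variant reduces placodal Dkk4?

RNA loss is the obvious worry, but Edar signal in the same placodes would dispose of it. The subtler question is whether the missing marker should have been visible at all. Expectations carried between species can make a normal blank look like a defect. Healthy, uncultured human fetal placodes, for instance, show essentially no DKK4 staining, and nobody knows why.

That mistake needs a change of species, and your comparison has none. Although the variant comes from patients, the skin is mouse, where placodes normally stain abundantly, as your littermates would confirm. Run it as designed. That result would show reduced Dkk4 in the mutant mouse placodes at this stage.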